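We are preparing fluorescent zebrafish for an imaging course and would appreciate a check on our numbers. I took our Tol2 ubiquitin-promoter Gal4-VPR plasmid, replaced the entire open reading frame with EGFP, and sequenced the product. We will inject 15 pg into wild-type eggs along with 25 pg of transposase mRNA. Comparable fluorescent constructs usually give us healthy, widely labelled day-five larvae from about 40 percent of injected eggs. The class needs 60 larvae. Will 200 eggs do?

Rejecting this plan because of the parent plasmid's name would be a mistake. That parent, injected with transposase at this dose, would be expected to leave almost no living larvae, and more eggs would not rescue the course. However, the harm depends on broad, lasting production of the Gal4-VPR protein. You removed its whole coding region and confirmed the replacement. The ubiquitin promoter and Tol2 arms now deliver only EGFP, which is a routine use for them.

The usual yield calculation therefore holds. Sixty larvae divided by a usable fraction of 0.4 comes to 150 eggs. Injecting 200 should give about 80 suitable larvae, which is a sensible reserve.

Inject at the one-cell stage, use several clutches, and set aside uninjected eggs from each. Clear out dead or malformed embryos daily, screen for broad green fluorescence on day two, and check health again before the class. If losses exceed your usual level, look first at egg quality, drop size and DNA purity.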